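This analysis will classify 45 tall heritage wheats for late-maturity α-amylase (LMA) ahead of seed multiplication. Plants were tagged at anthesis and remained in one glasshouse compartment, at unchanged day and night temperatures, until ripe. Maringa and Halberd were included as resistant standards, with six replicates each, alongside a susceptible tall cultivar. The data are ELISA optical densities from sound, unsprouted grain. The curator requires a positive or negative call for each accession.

High readings in such material arise because susceptible tall wheats produce the enzyme unaided as grain develops. Standards with 7B resistance can also produce it if cool-shocked after warm growth, in which case verified negatives such as Hartog and Janz are needed. These plants experienced no temperature shift, so Maringa and Halberd will define the threshold as usual.

Accessions exceeding the standards' mean log optical density plus three standard deviations will be provisionally called positive. Because reports on control behavior are inconsistent, we will first confirm that both read well below the susceptible cultivar.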